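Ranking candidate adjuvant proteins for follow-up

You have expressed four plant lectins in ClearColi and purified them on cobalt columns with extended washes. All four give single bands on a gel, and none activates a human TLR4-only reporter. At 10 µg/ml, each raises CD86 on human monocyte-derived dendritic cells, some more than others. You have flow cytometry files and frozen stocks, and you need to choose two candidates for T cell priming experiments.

Clean up the stocks before ranking them, because the order may reflect bacterial carryover. TLR4-only reporters miss other stimulants, probably lipoproteins acting through TLR2. Polymyxin B resin can strongly reduce these even when TLR4 activity is absent.

1. Dialyze into phosphate-buffered 150 mM NaCl, pH 7.4, adjust to 1 mg/ml, and reserve untreated samples.
2. Wash 200 µl of resin per milligram of protein twice with endotoxin-free PBS. Mix with protein for 8 hours at room temperature. These conditions have little validation, so pilot each lectin for stability and recovery.
3. Remove the beads, sterile-filter, and remeasure concentrations.
4. Titrate treated and untreated protein at matched concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14 for 24 hours. Include buffer, ultrapure LPS and synthetic lipopeptide controls. Reporters lacking these additions can detect the lipopeptide well while barely registering the contaminants.

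Aim for buffer-level signal at 10 µg/ml, and try fresh resin if activity persists. Then repeat the CD86 ranking against an identically processed empty-vector preparation.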